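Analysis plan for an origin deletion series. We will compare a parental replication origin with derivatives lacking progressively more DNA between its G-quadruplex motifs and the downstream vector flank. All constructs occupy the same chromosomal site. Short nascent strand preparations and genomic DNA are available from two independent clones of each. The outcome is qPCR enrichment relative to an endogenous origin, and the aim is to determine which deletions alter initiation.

Most people would use one flanking primer pair throughout. However, deletions pull that amplicon towards the motifs, and even with kilobase-long strands, moving under 200 bp can roughly double the signal. We will therefore centre every amplicon at one distance D, about 330 bp, downstream of the last required motif's 3′ end. With L bp between motif and flank, the midpoint belongs D − L bp into the flank, within 20 bp. Each pair will be calibrated on the corresponding genomic DNA. Because the effect's size is poorly established, we will also plot enrichment against distance using every applicable pair.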